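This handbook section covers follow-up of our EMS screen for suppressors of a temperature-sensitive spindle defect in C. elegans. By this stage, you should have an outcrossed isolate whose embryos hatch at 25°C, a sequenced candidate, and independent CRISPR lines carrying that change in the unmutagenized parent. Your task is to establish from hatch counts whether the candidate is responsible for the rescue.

1. Assay the edited lines where the parent just begins to survive, as well as at 25°C. Locate that point by testing the parent downward in 0.5°C steps. The isolate may have needed other variants to hatch at 25°C, so a true suppressor can look inert there alone yet rescue half a degree lower.
2. Fix the series, including intermediate steps, before scoring edited lines, and report all of it. This prevents picking a lucky condition.
3. Include the parent and isolate throughout, standardize the stage and length of the shift, and keep a probe beside the plates, because the useful window can be narrow.
4. Score hatched embryos over embryos laid for each mother. Compare within temperatures, since cooling itself improves hatching.
5. Put the candidate into wild type, because its own cost can mask rescue. Without interaction, expect the product of the single-mutant viabilities.
6. Revert it in the isolate to test necessity. Reject it only if reversion has no effect and recreation fails even near the parental threshold. Rescue confined to milder temperatures, confirmed in independent lines, means partial suppression.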